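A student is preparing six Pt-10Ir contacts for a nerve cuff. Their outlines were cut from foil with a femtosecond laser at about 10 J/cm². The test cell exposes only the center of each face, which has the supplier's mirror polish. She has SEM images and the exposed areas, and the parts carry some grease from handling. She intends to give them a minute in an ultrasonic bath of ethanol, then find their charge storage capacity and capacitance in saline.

**Question 1. What is the standard way to clean such parts, and when does it mislead?**

Ethanol sonication is standard, but it can break laser-grown texture. On Pt-10Ir textured near 10 J/cm², one minute can remove pieces as large as 5–10 µm from the pillars. Charge storage and capacitance drop although the surface still looks intact. Such electrodes are better cleaned with a CO₂-snow jet, which stabilizes them about as well and takes smaller pieces, up to 2–4 µm.

**Question 2. Should this student change her cleaning step?**

No, she should keep it. The alloy and fluence sound worrying, but her laser only cut the outlines. The area that meets the saline is mirror polished, so it has no pillars to lose, and the cut edges lie outside the measurement. Sonication will lift the grease without lowering the result through lost texture. A snow jet would have nothing to preserve.

**Question 3. How should she obtain her two values?**

1. She should sonicate each contact in ethanol for one minute, rinse it with deionized water and let it dry.
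2. She should mount it in phosphate-buffered saline with an Ag/AgCl reference and a platinum counter electrode, checking that the cell seals.
3. She should cycle between −0.6 and 0.8 V at 50 mV/s until successive traces overlap.
4. She should calculate charge storage capacity as ∫|I|dt over one settled cycle, divided by the exposed geometric area.
5. She should record an impedance spectrum, fit a Randles circuit and divide the capacitance by the same area.
6. She should report the mean and spread for the six contacts, together with the cleaning conditions, voltage window and scan rate.

Both values can be read as ordinary properties of the polished foil.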